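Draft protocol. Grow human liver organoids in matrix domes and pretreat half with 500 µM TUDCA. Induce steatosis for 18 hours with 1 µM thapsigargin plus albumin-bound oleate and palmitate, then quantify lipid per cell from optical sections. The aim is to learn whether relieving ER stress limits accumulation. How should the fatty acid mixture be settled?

Comments. This mixture both enables the response and generates some of it unassisted. With too little of such an input there is nothing to reverse, while too much can bury a reversal.

Generous feeding could thus make TUDCA seem inert. In iPSC-derived hepatocytes, its rescue is evident up to 50 µM palmitate and gone at 200 µM, for reasons only partly understood. Organoids may behave similarly, but that needs checking.

1. Fix oleate at 25 µM and try 0, 50, 100 and 200 µM palmitate.
2. Run each mixture with and without thapsigargin, each with and without TUDCA.
3. Find the leanest mixture in which thapsigargin clearly raises lipid above the matching fatty-acid-only domes.
4. Make that your primary test of rescue, and repeat it in separate organoid preparations.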